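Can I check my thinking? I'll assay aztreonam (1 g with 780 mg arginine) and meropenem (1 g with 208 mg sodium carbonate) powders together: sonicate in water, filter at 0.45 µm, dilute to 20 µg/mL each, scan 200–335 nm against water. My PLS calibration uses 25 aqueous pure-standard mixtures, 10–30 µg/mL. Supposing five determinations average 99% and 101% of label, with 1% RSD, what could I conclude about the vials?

The main thing to weigh is that your samples contain excipients that your standards lack. After dilution, you have about 15.6 µg/mL arginine (90 µM) and 4.2 µg/mL sodium carbonate (40 µM). Carbonate absorbs negligibly at that level. Arginine could add roughly a tenth or a few tenths of an absorbance unit near 200 nm, but it fades by about 220 nm, whereas both drugs absorb strongly across much more of your range. That could plausibly bias a full-spectrum prediction by a percent or a few, but hardly by ten.

These bases also raise the pH relative to unbuffered standards, which could shift the spectra slightly. However, they are largely neutralised by the drugs, and prompt measurement leaves little time for hydrolysis. For either effect to conceal a seriously wrong content, it would have to be large and also happen to cancel the vial's error. Results within 1% of label for both drugs make that unlikely.

You could reasonably conclude that the tested powders contain essentially their labelled amounts, about 0.99 g aztreonam and 1.01 g meropenem, with good repeatability and no sign of important excipient interference. I wouldn't treat the 1% departures as real, since the RSD doesn't include systematic error, or extend the result to impurities or vial-to-vial uniformity. If you need to claim accuracy within 1–2%, refit your existing spectra from 220 nm upward and check recovery from standards spiked with both excipients.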